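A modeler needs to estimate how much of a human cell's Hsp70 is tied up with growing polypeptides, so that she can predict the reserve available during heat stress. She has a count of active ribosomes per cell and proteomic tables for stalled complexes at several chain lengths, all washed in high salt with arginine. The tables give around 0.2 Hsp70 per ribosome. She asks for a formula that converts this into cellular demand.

The natural first attempt is to multiply 0.2 by the ribosome count N and call the product a minimum. To test that, follow the sample through purification.

Let c be the original chain-bound occupancy and s the fraction surviving. Washing can also remove the 40S, apparently opening Hsp70 sites on the 60S. Calling ribosome-bound occupancy b, the measurement is

m = sc + b.

Demand, if these chains are representative, is therefore

Nc = N(m − b)/s.

Nm is a guaranteed minimum only when b is negligible, yet b could account for all of m.

To assess b, divide iBAQ abundances by the large-subunit mean and look for 40S depletion with eIF6 recovery. Then compare lengths, since sc should generally vary while b stays constant. Most decisively, map Hsp70 crosslinks against the chain and all ribosomal proteins, verifying that the chain links elsewhere.

Flat occupancy with only ribosomal contacts suggests that m is mostly b, although this inference rests on limited evidence. With s unknown and possibly tiny, c is then undetermined, and the model needs gentler preparations or in-cell measurements.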